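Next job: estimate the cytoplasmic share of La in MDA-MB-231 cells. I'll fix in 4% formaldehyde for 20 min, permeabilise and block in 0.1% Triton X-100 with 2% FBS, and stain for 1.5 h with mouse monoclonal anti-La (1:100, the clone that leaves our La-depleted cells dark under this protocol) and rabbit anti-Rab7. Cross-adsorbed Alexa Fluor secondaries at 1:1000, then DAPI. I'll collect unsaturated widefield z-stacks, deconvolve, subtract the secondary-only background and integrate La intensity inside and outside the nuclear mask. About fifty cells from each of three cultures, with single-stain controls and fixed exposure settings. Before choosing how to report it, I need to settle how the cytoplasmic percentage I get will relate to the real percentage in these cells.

The obvious reading is that intensity outside the nuclear mask, divided by the whole-cell total, approximates the real cytoplasmic share of La.

What could undo that is the primary antibody binding something else. La is mostly nuclear, so even faint off-target staining summed over the cytoplasm could inflate the percentage, and subtracting the secondary-only background would not remove it. But that binding would persist when La is removed, and this clone leaves our La-depleted cells dark under the same protocol. Any off-target contribution is therefore too small to change the interpretation. The single-stain controls cover bleed-through from Rab7, unsaturated stacks keep the bright nucleus fully counted, and deconvolution reduces the nuclear haze falling outside the mask.

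I'll calculate 100 × cytoplasmic/(cytoplasmic + nuclear) integrated intensity for each cell, average within each culture, and report the mean and standard deviation of the three culture means. The obvious reading holds, and I can report that figure as a reasonable immunofluorescence estimate of the real cytoplasmic percentage, with no correction for cross-reactivity.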